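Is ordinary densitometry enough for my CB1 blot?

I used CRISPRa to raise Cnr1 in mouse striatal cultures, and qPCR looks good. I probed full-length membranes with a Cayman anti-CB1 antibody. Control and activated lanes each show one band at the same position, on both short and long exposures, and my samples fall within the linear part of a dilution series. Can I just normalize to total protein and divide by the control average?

Best answer: Yes. Extra care is needed when an antibody detects several bands that respond differently. With Immunogenes anti-CB1, for instance, activation can lift the faint ~45 kDa band two- to fivefold while leaving the dominant ~33 kDa band flat. Despite knockout validation, the strongest band or the sum then hides the increase. Labs report mixed results on that, so check it yourself if you switch antibodies.

Your lanes contain a single band, so there is no unchanged neighbor to dilute it. Calculate the ratio as proposed and report the variation across independent cultures.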